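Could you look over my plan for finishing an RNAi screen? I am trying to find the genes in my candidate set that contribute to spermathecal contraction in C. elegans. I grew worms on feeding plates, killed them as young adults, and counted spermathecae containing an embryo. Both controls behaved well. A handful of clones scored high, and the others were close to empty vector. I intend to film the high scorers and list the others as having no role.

That list could dismiss real regulators. A knockdown may score like empty vector after life on a plate, yet fail most transits when the worm cannot move. Crawling might help empty a feeble spermatheca, in which case larger counts would not reliably help. That explanation is unproven, and nobody knows how often genes are missed.

Keep your high scorers, plus any clones producing embryo fragments, but book microscope time for the others too. Start with paralogs and pathway partners of your hits, and call anything unfilmed unresolved.

Hold live young adults still with 0.05 µm polystyrene beads on 5% agarose. Capture one of the first three ovulations at a frame per second, stopping at exit or 30 minutes. Take five movies per clone, and at least ten if anything looks odd. Once you know that similarly mounted controls nearly always succeed, compare timings and apply Fisher's exact test to failures, including every unfinished transit. Report new hits as defective under immobilization, and drop only clones that pass both assays.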